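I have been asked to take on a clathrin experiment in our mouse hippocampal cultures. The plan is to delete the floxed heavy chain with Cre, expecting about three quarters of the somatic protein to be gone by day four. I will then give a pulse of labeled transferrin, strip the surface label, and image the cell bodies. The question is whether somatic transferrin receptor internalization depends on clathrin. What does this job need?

Most people would simply compare transferrin uptake with controls and confirm the depletion by staining. Is that enough? It would fall short if I were judging synaptic vesicle retrieval, which in these cultures at room temperature nearly escapes a 75% loss but is strongly inhibited near 90%. Labs differ there, so I would have to check both processes across depths myself. But my question concerns the transferrin receptor, and the assay measures its internalization directly. I will use day four and read a clear drop in uptake as clathrin dependence.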